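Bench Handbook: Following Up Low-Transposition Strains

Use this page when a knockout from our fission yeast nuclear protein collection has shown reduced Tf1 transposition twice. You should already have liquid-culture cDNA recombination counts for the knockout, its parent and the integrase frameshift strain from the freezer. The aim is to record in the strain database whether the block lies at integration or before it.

Integrase protein raises recombination even when it cannot catalyze integration.

1. Rerun the assay with several stable, integration-dead active-site mutants, because they retain the protein, as your knockout should.
2. Average their fractions of wild type to get B. Expect about two-thirds, but measure it, because supporting alleles are few.
3. Divide the knockout's fraction by B, since an integration-only block should give nearly one.
4. Never record a frameshift-level knockout as integration-specific. The frameshift lacks integrase, so matching it means falling about a third short.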